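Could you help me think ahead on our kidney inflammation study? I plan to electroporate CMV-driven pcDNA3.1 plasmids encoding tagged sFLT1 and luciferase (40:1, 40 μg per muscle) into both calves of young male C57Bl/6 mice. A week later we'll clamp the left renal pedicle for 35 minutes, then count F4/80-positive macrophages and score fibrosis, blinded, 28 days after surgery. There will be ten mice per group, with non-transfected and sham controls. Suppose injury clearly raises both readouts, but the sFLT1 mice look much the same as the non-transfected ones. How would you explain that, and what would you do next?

The first thing I'd consider is whether the mice were still being treated while fibrosis developed. CMV-driven plasmids can fade quickly in liver or dividing cells, but muscle fibres are post-mitotic and usually sustain expression for months after electroporation. You need only five weeks. Expression would have to collapse early to explain a complete null, and a partial decline is much more likely. An immune response to the tag or luciferase could shorten it, but imaging the calves would reveal that loss.

A separate question is whether enough protein reaches the kidney. sFLT1 binds heparan sulfate, so some will stay near the muscle, and luciferase reports only local expression. Still, muscle can supply secreted proteins systemically, and the lasting source favours continued exposure. I wouldn't assume delivery failed, although your conclusion will apply only to the dose achieved.

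There is also good biological reason for little change. Thirty-five minutes of ischaemia with the other kidney left in place produces substantial, progressive damage. Injured tubules recruit and sustain macrophages through CCL2 and CSF1, and drive fibrosis through TGF-beta, none of which sFLT1 directly neutralises. Any benefit from reduced VEGF-dependent recruitment might also be offset by poorer survival of peritubular capillaries.

My reading would therefore be that sFLT1, at this exposure, neither substantially reduces nor worsens late macrophage accumulation and fibrosis in this model. Next, I'd document exposure by imaging luciferase before surgery and at the endpoint, and measuring tagged sFLT1 in plasma and kidney, so bank those samples now. I'd also stain the existing kidneys for CD31 or endomucin to look for capillary loss. If exposure is confirmed, accept the negative result rather than rebuilding the vector. A day 3 to 7 cohort with an empty-vector control would be worthwhile only if a transient effect on recruitment matters to your question.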